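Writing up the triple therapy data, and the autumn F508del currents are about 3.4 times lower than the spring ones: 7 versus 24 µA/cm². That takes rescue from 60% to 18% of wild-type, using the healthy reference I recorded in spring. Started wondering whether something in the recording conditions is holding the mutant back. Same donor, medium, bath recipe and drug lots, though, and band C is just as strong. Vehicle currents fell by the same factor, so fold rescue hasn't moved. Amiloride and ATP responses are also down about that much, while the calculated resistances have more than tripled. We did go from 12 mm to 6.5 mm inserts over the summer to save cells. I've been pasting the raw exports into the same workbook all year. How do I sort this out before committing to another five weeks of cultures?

Your workbook is almost certainly still using the old insert area. A 12 mm insert is 1.12 cm² and a 6.5 mm insert is 0.33 cm², a ratio of 3.4. Using the larger area makes every current density 3.4 times too low and every resistance 3.4 times too high, while leaving fold rescue unchanged, just as you're seeing.

Take one autumn trace and divide the raw response in µA by 0.33 by hand. Your reported 7 µA/cm² should correspond to about 7.8 µA, which gives roughly 24 µA/cm² and restores rescue to about 60% of wild-type. If the exports are already in µA/cm², check the area setting in the acquisition software instead, and make sure area is only applied once.

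Then recalculate everything since the switch in a copy of the workbook, including any resistance blank subtraction, which needs a blank for the smaller inserts. Give insert area its own column so it has to be entered for each run.

You shouldn't need new cultures. Only if the area proves correct in both places would I check the amplifier gain and export scaling with a dummy resistor, then compare both insert sizes side by side. In the write-up, mention that the healthy reference was recorded on 12 mm inserts.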